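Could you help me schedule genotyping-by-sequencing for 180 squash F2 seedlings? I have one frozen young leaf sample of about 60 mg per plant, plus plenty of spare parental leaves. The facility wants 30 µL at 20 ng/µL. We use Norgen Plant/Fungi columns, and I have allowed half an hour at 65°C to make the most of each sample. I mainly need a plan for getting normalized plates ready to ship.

Change the lysis before planning the plates, because it may decide how many samples reach 20 ng/µL. In squash, this CTAB kit can recover around three times more DNA after ten unheated minutes than after ten at 65°C. Heat may extract mucilage that impairs column binding, so a half-hour incubation is no safe insurance.

1. Confirm the benefit on parental tissue, since support for it is limited. Halve about ten frozen powders by mass, vary only temperature, and compare fluorometric yields.
2. If it holds, grind each F2 sample finely and vortex for 20 seconds with 500 µL Lysis Buffer L and 1 µL RNase A. Incubate for ten minutes at about 25°C, inverting twice.
3. Add 100 µL Binding Buffer I, mix, and ice for five minutes. Filter at 20,000 × g for two minutes, then complete the kit procedure.
4. Read every eluate by fluorometry, and spot-check purity and gel integrity. Unheated squash DNA is suitable for genotyping-by-sequencing.
5. For a concentration C in ng/µL, transfer 600/C µL and bring it to 30 µL. Concentrate any eluate below target, and never apply one dilution to the whole plate.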